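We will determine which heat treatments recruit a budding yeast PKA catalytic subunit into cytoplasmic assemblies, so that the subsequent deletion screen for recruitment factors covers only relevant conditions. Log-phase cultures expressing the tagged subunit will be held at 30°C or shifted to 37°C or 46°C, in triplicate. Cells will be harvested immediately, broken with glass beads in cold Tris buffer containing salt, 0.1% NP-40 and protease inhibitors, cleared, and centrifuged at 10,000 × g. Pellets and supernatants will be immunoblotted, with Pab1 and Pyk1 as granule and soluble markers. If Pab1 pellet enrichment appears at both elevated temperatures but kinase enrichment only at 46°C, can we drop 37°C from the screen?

Dropping 37°C requires that an empty pellet means no assemblies existed in the cell. What this assay really measures is material that survives lysis and is large enough to sediment at 10,000 × g, so I need to consider whether those could differ.

Immediate harvesting limits recovery before lysis, triplicates address random variation, and Pyk1 should expose unbroken cells or general trapping. Kinase enrichment at 46°C would show that the tag and blot can detect pelleted protein. None of those worries me much.

The harder issue is that the two temperatures may produce physically different assemblies. Severe heat shock drives proteins into stable, aggregate-like stress granules that tolerate extraction. Milder heat could recruit the kinase to small or dynamic bodies held together by weak interactions. Dilution into cold buffer with salt and detergent can dissolve such structures or strip away loosely associated proteins, and small surviving particles may stay in the supernatant. Yeast PKA catalytic subunits can associate with P-bodies as well as stress granules, so this is a realistic possibility for this protein.

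Does Pab1 enrichment at 37°C rescue the inference? It shows that the cells responded and that Pab1 assemblies survived. But Pab1 itself condenses on heating, and its persistence says little about retention of a client kinase, especially one occupying a different body. The proposed result would look the same whether the kinase stayed diffuse at 37°C or assembled and then dispersed in the tube. Repeating the blot would not separate these explanations.

I would not drop 37°C on this evidence. I think a false negative is a substantial risk, although I cannot say that recruitment does occur. I would first image a functional fluorescent version of the kinase at its native expression level in live cells held at each temperature, and drop 37°C only if it stays diffuse there while forming clear foci at 46°C.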